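A lipid biochemist would naturally assume that little product means little synthesis. Yet in yeast membranes, resident enzymes rapidly split newly formed ricinoleoyl-CoA, so a favoured reaction looks disfavoured unless the released fatty acid is counted too.

Similarly, the protein-trimming enzyme ACE2 seems poorly expressed because it loses its purification tag during culture, probably by removing it itself. Blocking its active site preserves the tag. In both cases, continuing catalysis erases what is being counted.

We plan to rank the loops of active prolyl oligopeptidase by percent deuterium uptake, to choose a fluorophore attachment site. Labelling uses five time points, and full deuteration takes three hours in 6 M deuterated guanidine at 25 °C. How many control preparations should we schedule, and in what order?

Look for hours during which an enzyme could consume the thing being measured.

| Case | Agent | Loss |
|---|---|---|
| Membranes | Yeast enzymes | Product |
| ACE2 | Probably itself | Tag |
| Control | Probably still-folded protease | Peptides containing proline or alanine |

Affected loops would drop out of the ranking. Unlike the fatty acid, their fragments cannot simply be added back.

Limited evidence shows that this protease can cut itself even in guanidine, despite its taste for short substrates, so schedule two preparations. First give one a tight-binding inhibitor, starting at 13-fold excess for 30 minutes, and the other solvent. Assay for inhibition, then deuterate both together. Read vulnerable peptides from the first. Seek the catalytic peptide, which covalent inhibition can hide, in the second.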